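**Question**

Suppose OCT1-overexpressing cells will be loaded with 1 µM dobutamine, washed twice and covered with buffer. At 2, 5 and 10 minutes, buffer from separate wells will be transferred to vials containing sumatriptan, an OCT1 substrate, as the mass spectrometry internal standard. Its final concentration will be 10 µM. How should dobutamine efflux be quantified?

**Model answer**

Two substrates of one transporter appear in this protocol, which suggests competition. Components sharing limited capacity can suppress each other, as enzymes anchored together on yeast fat droplets probably do when surface runs short. Applied to preloaded cells, sumatriptan can roughly double dobutamine retention within two minutes despite being well below its uptake Km, possibly by blocking export from within.

That requires sumatriptan to reach the transporter. Here it meets only buffer already removed from the cells, so it cannot affect efflux. Use ordinary internal-standard calibration. Convert dobutamine-to-sumatriptan peak ratios to concentrations with standards in the same buffer, calculate the amount released per milligram of cell protein, and plot it against time.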